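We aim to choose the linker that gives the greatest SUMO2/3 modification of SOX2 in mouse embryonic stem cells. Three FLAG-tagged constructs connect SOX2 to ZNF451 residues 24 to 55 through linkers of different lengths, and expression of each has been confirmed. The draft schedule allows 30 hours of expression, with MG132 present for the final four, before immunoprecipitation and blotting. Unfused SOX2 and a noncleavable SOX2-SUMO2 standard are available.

The final four hours in MG132 could work against our aim. Proteasome inhibition can diminish modification by the fused module, probably by locking SUMO2/3 into other conjugates. Our ranking might then reflect scarce SUMO as much as linker quality, so we will rank constructs in untreated cells.

We will lyse with 20 mM N-ethylmaleimide, immunoprecipitate FLAG and calculate R, the SUMO2/3 signal divided by the FLAG signal. Each construct's score will be its R over the standard's R, which approximates the modified fraction but overstates it when several SUMOs attach. Inactive controls will carry mutations in both SUMO-interacting motifs, because altering just one can spare activity in cells. Authentic bands should disappear after four hours in 5 µM ML792.

Support for omitting MG132 is limited, and not all labs see a decrease. We will therefore separately compare vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes earlier) and both. Falling R and free SUMO2/3, with stable total fusion and no shift into the pellet, will suggest depletion. Only a demonstrated gain will justify restoring MG132.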